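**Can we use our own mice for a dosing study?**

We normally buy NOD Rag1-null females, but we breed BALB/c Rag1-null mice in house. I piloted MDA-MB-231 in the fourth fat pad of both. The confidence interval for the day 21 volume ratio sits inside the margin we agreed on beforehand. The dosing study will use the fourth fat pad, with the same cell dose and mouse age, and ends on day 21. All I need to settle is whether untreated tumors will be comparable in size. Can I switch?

**Best answer**

Yes, your pilot answers that question.

Similar growth becomes misleading when someone carries it to another implantation site, or takes it to mean that background hardly matters. With this line, strains can look alike in the fat pad and still separate in the flank. If you were choosing hosts for flank work, you would have to test them there.

But your study uses the site, dose and endpoint that you piloted. Whatever these strains do under the skin has no bearing on your decision, so flank groups would cost animals without helping you. You also judged the confidence interval against a margin set in advance, which supports equivalence in a way that a nonsignificant P value cannot.

Go ahead with the BALB/c females. Keep cell preparation and surgery unchanged, calculate volume as length × width²/2, and use the pilot's variance in log volume to choose group sizes. Randomize mice to treatments as usual. In your methods, give the ratio and its interval, and say that untreated tumor size was comparable in the fat pad at this dose on day 21.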